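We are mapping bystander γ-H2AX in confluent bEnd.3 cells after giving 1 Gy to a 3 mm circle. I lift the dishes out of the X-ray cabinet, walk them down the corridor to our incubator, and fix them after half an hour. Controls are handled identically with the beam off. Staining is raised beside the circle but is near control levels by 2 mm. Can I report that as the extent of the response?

So far, you can report it only for carried dishes, as a probable underestimate of the undisturbed response. You might expect the walk to spread the signal farther. However, these cells seem to pass it on by releasing fresh messengers into the unstirred medium above them, and swirling likely washes those into the bulk. Beam-off controls miss this because radiation never started a relay in them.

Put a warming plate in the cabinet and leave dishes untouched from exposure until fixation, with no medium change. Run your corridor routine as a second condition, with the same fixation time and separate shams for each.

Place radiosensitive film underneath and measure distances from the contour at two thirds of maximum intensity. In each ring, work out the percentage of positive nuclei and subtract the appropriate sham value. Choose your comparison band now, say 1.5–3 mm, and subtract the carried excess from the stationary excess there.

That check matters because the effect is not widely established. Report the extent from the stationary dishes, specifying that it applies at 30 minutes.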